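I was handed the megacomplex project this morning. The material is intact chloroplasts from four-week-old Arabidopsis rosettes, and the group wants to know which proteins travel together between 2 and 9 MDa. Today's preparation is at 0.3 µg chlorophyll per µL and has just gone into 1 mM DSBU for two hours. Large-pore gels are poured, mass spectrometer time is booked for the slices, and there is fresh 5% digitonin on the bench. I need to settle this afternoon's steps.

I should extract with 1% SDS and trust the cross-links to keep the assemblies together. Gentleness is tempting, but my difficulty now is getting protein out. DSBU leaves chloroplasts largely resistant to digitonin, even at 5%, possibly by tying the crowded thylakoids together. Switching to dodecyl maltoside would mainly give me species below my range.

I will make 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA, and mix it 1:1 with the suspension. After 20 minutes at room temperature and two minutes at 20,000 × g, I will load supernatant equivalent to 20 µg chlorophyll. SDS provides the charge, so I need no Coomassie anywhere, just 0.1% SDS in the cathode buffer. The voltage rises to 100 V over 45 minutes, then to 460 V over 18 hours.

The approach has had little testing, so I want an SDS lane without DSBU too. I will judge recovery by iBAQ and cross-link counts, since faint staining can mislead, and report masses as apparent.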